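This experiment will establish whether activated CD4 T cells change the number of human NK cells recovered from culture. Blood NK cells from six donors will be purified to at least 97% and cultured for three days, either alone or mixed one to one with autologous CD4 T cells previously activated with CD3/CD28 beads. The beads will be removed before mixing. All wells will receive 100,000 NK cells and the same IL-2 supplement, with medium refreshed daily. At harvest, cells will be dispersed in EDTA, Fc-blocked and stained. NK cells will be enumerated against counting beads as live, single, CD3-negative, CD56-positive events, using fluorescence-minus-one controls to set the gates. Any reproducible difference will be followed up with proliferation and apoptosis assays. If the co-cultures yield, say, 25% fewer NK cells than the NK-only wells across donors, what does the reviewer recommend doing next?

A consistent 25% deficit across paired donors would be hard to attribute to pipetting. Every well starts with the same number of NK cells, and counting beads give absolute numbers, so added T cells cannot lower the result simply by dilution. The stimulation beads have been removed, and contaminants of at most 3% are shared between conditions. Competition for IL-2 remains possible despite daily feeding, but that would be a mechanism for a real difference, suitable for follow-up.

The count also depends on an NK cell being equally likely to fall inside the gate after either culture. Cells bound to T cells would be discarded as doublets, although EDTA weakens integrin-mediated adhesion and should make that loss small. Fc blocking limits nonspecific antibody binding. Neither step, however, ensures that NK cells keep the same surface markers through three days of contact with activated T cells. Lymphocytes can acquire membrane proteins from their partners by trogocytosis, and NK cells readily engage activated T cells. Any CD3 acquired this way would stain specifically and remain after the cells were separated.

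Fluorescence-minus-one controls offer no protection here. They place the boundary at the edge of background fluorescence, so even a modest amount of acquired CD3 could move a living NK cell out of the negative gate. This would happen only in co-culture and could recur in every donor. If a quarter of the cells crossed that boundary, the whole deficit would appear without any change in division or death. Proliferation and apoptosis assays using the same gate would then examine a selected population and could mislead in turn.

Whether transfer is extensive enough to do this is uncertain, but it is cheap to settle. The recommendation is to repeat the count with NK cells labelled with a stable tracking dye before mixing, enumerating live, dye-positive cells regardless of CD3 or CD56 staining. The mechanistic assays should follow only if the deficit persists in that count.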